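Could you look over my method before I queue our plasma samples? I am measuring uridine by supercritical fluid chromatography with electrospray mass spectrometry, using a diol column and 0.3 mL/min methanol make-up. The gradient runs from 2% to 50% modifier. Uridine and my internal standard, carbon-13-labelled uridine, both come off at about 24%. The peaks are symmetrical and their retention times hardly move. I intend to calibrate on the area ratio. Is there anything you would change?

I would run it as planned. A low start can cause trouble when the internal standard elutes early, in nearly pure CO2, because spray pulsing can scatter its area and every ratio built on it. The remedy then is to start a few points below the first analyte's modifier level. Your standard arrives with uridine at 24%, well past that region, and shares its spray conditions. Keep your gradient, fit the area ratio against calibrator concentration, and distribute your usual blanks and quality controls through the plasma batch.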